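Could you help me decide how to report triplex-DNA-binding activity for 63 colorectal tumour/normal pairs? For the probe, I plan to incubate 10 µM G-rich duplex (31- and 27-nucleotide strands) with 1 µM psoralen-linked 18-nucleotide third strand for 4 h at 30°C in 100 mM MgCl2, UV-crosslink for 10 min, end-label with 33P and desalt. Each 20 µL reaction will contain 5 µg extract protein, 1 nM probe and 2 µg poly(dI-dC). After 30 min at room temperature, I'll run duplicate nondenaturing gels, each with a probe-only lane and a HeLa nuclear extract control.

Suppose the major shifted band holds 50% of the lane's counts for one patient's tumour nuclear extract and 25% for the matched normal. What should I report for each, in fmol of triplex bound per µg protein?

You are end-labelling a mixture with ten times more duplex than third strand, and then only desalting it. Even with complete triplex formation and crosslinking, at most 10% of the duplexes carry a third strand. The kinase labels the free duplex too, and desalting leaves it in the probe, so roughly 90% or more of your counts will be in plain duplex.

This changes the answer, because triplex can account for only about 10% of a lane's counts, while your shifted bands hold 50% and 25%. At least about four-fifths of the tumour band and three-fifths of the normal band must therefore be something else, most likely protein bound to the G-rich duplex or its strands. Poly(dI-dC) will not reliably compete away proteins that prefer that sequence, and neither control lane identifies which DNA is bound.

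The usual calculation takes 20 fmol of probe per reaction and gives 2 fmol/µg for tumour and 1 fmol/µg for normal. You should not report either as triplex bound. The data would show only that the tumour extract shifts twice as much of the mixed probe.

Before running the 63 pairs, remake the probe by labelling the duplex, adding excess third strand, crosslinking and gel-purifying the triplex. Confirm specificity with a labelled duplex-only probe and unlabelled duplex and triplex competitors. You can then report the shifted fraction multiplied by fmol of triplex added, divided by 5 µg.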